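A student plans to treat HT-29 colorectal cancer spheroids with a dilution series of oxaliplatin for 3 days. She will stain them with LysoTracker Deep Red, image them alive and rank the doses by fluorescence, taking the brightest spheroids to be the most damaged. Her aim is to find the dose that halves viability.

1. These cells are colorectal, so is the dye's response predictable? Not with confidence. Total signal usually follows ATP in LNCaP and VCaP prostate spheroids treated for 2 and 4 days respectively, but other tissues remain an open question.

2. Why might her ranking be backwards? In those lines, total fluorescence falls with dose, despite the dye's reputation as a damage marker.

3. What should she do first? She should treat one plate for 3 days, stain at 20 nM for about 8 hours, image, and measure ATP in the same wells. She should adopt total fluorescence only if it follows ATP.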